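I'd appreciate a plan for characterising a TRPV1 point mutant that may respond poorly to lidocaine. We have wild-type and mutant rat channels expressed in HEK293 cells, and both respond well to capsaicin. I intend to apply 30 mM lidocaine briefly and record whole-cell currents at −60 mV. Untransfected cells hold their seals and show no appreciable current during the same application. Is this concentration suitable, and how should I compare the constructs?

Go ahead with 30 mM and compare the currents in the usual way. That concentration causes trouble when the readout is CGRP release from mouse sciatic nerve. There, wild-type release falls while channel-independent secretion, partly driven by internal calcium stores, hides even the loss of both TRPA1 and TRPV1, so those experiments belong at 10 mM. You are measuring membrane current directly, and your untransfected cells show that the response requires the channel. Patch-clamp recordings can need 30 mM to give a good signal.

1. Dissolve lidocaine hydrochloride monohydrate at 8.66 mg/mL in your external solution. Adjust the pH to 7.4, because acid itself affects TRPV1, and match the osmolarity of your control solution.
2. Record wild-type and mutant cells on the same days and at the same temperature, across several independent transfections. Include untransfected cells each day.
3. Hold each cell at −60 mV, note its capacitance and series resistance, and wait for a stable baseline.
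4. Apply lidocaine for the same brief period in every cell, then wash until the current recovers. Use the first application for analysis, since responses can desensitise. Take a fresh coverslip for each recording.
5. Finish with a saturating capsaicin application to confirm that the cell expresses functional channels.
6. Exclude recordings with unstable seals or access, using criteria fixed beforehand. Prolonged exposure to this much lidocaine can damage cells.
7. Subtract the baseline from the peak lidocaine current and divide by capacitance. Also express that current as a fraction of the same cell's capsaicin response.
8. Compare the constructs with a Mann–Whitney test, and check that the direction is consistent across transfections.

A smaller lidocaine current with a preserved capsaicin response supports a selective loss of lidocaine responsiveness. To distinguish lower potency from a lower maximum, follow up with a concentration–response curve.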